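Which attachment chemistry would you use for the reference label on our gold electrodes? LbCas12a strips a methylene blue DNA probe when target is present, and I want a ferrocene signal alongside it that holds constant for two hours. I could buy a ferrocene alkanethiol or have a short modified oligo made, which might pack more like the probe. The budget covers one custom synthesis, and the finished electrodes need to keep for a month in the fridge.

I'd use the ferrocene alkanethiol, attached directly through its gold-thiol bond. It gives Cas12a nothing to cut, which matters more here than matching the probe's packing, and it saves your custom synthesis. Start with 6-(ferrocenyl)hexanethiol, which suits a mercaptohexanol backfill.

1. Reduce the thiolated methylene blue probe with TCEP, then incubate it on freshly cleaned gold at about 0.5 µM for one to two hours in the dark.

2. Backfill with 1 mM total thiol for one to two hours, diluting from ethanol stocks into buffer. Try ferrocene thiol to mercaptohexanol ratios of 1:1000, 1:100 and 1:20, since the surface ratio won't match the solution. Choose the one giving similar heights for the two peaks.

3. Rinse and equilibrate in reaction buffer for 30 minutes. Expect square-wave peaks near −0.25 V for methylene blue and +0.2 to +0.4 V for ferrocene against Ag/AgCl.

4. Run for two hours with and without target, aiming for under 5% ferrocene drift. Leave out DTT, which displaces thiols, and check whether your enzyme stock contains it.

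5. Store electrodes at 4 °C, dark and sealed, ideally under nitrogen. Compare storage in buffer with drying under about 5% trehalose, testing fresh ones weekly, because a month's shelf life isn't guaranteed.

The likeliest source of drift is the measurement itself, as oxidised ferrocene degrades in chloride buffers. Scan it sparingly and stop just beyond its peak. Comparing a frequently scanned electrode with one read only at the start and end will show whether this matters.

If the layer deteriorates in storage, try an eleven-carbon ferrocene thiol with a longer backfill, accepting slower electron transfer and possibly a smaller methylene blue peak. I'd spend the synthesis only if the reference must also track DNA loading between electrodes. In that case, order a short oligo with locked nucleic acid (LNA) at every position, ferrocene and the probe's thiol linker, since LbCas12a can still cut fully 2′-O-methyl or phosphorothioate strands. Protection varies between labs and may differ on gold, so confirm that its signal holds for two hours with activated Cas12a.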